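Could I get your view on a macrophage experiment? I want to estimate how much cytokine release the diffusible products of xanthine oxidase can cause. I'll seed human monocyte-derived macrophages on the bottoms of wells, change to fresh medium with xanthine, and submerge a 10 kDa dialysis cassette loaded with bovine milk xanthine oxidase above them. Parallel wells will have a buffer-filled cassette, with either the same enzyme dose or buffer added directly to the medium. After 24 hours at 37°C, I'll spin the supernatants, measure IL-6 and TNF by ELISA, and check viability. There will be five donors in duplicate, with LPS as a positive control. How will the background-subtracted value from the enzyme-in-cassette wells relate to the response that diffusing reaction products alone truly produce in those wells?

Let's imagine that we get a wrong number despite good viability, a quiet background and a strong LPS response. Either something besides reaction products left the cassette, or some secreted cytokine never registered in the ELISA.

We can start with enzyme escape. Xanthine oxidase is a dimer of roughly 290 kDa, far above the 10 kDa cutoff, so meaningful leakage would require a torn membrane or a spill during loading. Contaminating proteins and endotoxin, which mostly forms large aggregates, should also be largely retained. Xanthine, peroxide and urate cross freely, while superoxide mostly dismutates before reaching the cells. That loss is part of what we mean by diffusible products.

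Could we lose cytokine to the cassette? Background subtraction would not repair a proportional loss. But IL-6 is over 20 kDa and TNF is mainly a trimer of about 51 kDa, so both should stay outside. Cellulose dialysis membranes bind little protein, especially in protein-containing medium, so adsorption should be minor too.

We should also consider small additives in the enzyme stock, such as ammonium sulfate or salicylate, which would cross. Ammonium would need to reach roughly millimolar levels to matter. That depends on the formulation and dilution, and is avoided by exchanging the enzyme into the control buffer if it comes as a salt suspension.

So we should expect the enzyme-in-cassette value, minus the buffer-only cassette background, to approximate the true response to diffusing products in those wells, without a substantial bias in either direction. That response will mainly reflect peroxide and any contribution from urate. It may be small, and it need not match the response to directly added enzyme, which also exposes the cells to protein, contaminants and nearby superoxide.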